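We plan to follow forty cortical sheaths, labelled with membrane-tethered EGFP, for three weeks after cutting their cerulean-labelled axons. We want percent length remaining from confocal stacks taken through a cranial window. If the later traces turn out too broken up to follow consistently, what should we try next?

Your tracing assumes that damaged material stays as visible as healthy material. When it doesn't, the most affected parts drop out of the measurement. Blood analysers have this trouble with isolated neutrophils, which release the enzyme used to identify them and are then undercounted.

Here the uncounted material would be thin membrane connecting the bright pieces of a sheath after axon loss. Confocal can miss it, probably because it falls below detection, so subtracting each break probably overstates myelin loss.

Try two-photon imaging, which can reveal these connections, and use it from baseline onward. Excite at 950 nm to avoid your cerulean. Pilot the power and averaging on sheaths already lacking axons, then inspect each apparent gap slice by slice with raised contrast. Trace bright pieces and their faint links as one sheath.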